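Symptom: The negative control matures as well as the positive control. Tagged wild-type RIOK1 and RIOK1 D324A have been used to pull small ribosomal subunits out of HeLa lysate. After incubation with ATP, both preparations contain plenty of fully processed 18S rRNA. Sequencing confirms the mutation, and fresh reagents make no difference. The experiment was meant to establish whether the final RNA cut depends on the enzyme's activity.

Likely cause: D324A is an unsafe negative control. It apparently cleaves ATP once and remains on the finished subunit with ADP and a phospho-aspartate. This is inferred from structural density, and the rate is unknown. Your pull-down may thus have collected subunits that matured inside the cell.

Remedy: Examine an unincubated sample. Switch to precursors from RPS26-depleted cells and test RPS26 add-back. For both proteins, run 60-minute reactions without nucleotide, with 1 mM ATP and with 1 mM AMP-PNP. After oligonucleotide-directed RNase H digestion and denaturing electrophoresis, divide mature signal by mature plus precursor. An increase with AMP-PNP points to binding as the trigger, although its failure would not prove a need for hydrolysis.

Confirmation: Look for ADP in denatured complexes after a single turnover with alpha-labelled ATP. A standard phosphate-release test cannot see products that stay bound. Check for trapping by normalising retained RIOK1 to a core subunit protein.

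Reporting: Do not describe catalysis as unnecessary on the strength of this mutant.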